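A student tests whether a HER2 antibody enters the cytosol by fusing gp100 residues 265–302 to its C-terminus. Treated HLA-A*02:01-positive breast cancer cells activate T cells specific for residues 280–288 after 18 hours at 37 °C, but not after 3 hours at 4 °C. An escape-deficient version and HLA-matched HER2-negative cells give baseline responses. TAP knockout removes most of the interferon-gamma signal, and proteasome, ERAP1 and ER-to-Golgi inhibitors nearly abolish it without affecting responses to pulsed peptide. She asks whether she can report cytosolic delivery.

Presentation can mislead when a fusion terminates at the last residue of its epitope. Such a molecule already has the C-terminus that MHC-I requires, so it can bind at the cell surface without being taken up. Those reporters need rebuilding with a native downstream extension.

Here the epitope ends at residue 288 and the fusion runs to 302. Fourteen native residues therefore follow the anchor, enough both to prevent surface loading and to allow processing. The epitope must be cut free before it can be displayed, and the negative cold incubation agrees with this.

The ordinary interpretation applies. Dependence on HER2 shows that uptake is targeted, and the failure of the escape-deficient antibody shows that uptake alone is insufficient. The knockout and inhibitors place the peptide on the classical route from cytosol to endoplasmic reticulum to surface. The preserved response to pulsed peptide shows that the drugs have not simply disabled the cells.

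The student should keep her construct and report that the antibody delivers its fused cargo to the cytosol of these cultured cells.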